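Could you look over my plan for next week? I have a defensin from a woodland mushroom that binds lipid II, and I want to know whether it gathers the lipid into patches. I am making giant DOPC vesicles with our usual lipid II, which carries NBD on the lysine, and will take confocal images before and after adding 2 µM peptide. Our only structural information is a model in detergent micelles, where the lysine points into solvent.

Change the probe first. If your defensin engages the pentapeptide, a dye on the lysine can hide clustering completely. Your model cannot exclude that, because micelles can misrepresent the interface in a membrane.

Attach NBD-alkyne to omega-azido lipid II by copper-catalysed click chemistry, which puts the dye at the far end of the tail and leaves the headgroup native. Use about 0.4 mol% and look for patches absent from untreated vesicles. Then confirm assembly without dye, by atomic force microscopy on bilayers with and without 1 mol% native lipid II.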